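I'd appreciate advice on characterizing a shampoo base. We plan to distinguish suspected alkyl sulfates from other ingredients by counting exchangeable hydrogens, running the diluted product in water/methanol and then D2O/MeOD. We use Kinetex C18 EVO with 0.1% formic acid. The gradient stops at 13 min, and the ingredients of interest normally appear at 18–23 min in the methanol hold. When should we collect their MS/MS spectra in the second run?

Be ready to collect much earlier. In standards and river extract on this column, late alkyl sulfates can elute up to about 10 min sooner in D2O/MeOD, sharpening near the gradient's end, so your usual windows could be empty. Shampoo is an unconfirmed matrix for this effect. First run dodecylbenzenesulfonate in both eluents with unscheduled full scan and a long hold. If it moves forward, try acquiring and matching from 11 min to beyond 23 min. Then locate the sulfates by mass in the product's full scan and adjust that trial window accordingly.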